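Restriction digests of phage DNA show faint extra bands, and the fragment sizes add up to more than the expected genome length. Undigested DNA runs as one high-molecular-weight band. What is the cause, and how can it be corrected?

The likeliest cause is incomplete digestion, which leaves faint bands that are the sums of neighboring fragments. Annealed cohesive ends are a close second, especially with just one extra band. To distinguish them, heat half of a digest at 75 to 80 °C for ten minutes, chill it on ice and immediately run it beside the unheated half.

1. If heating changes nothing, suspect partial digestion. Repurify the DNA by column or ethanol precipitation, then digest 0.5 µg with 10 units in 50 µL for one to two hours. Digest lambda DNA alone and mixed with your sample to reveal weak enzyme or inhibitors. If only your DNA resists, try an enzyme insensitive to methylation.
2. If a band disappears and two smaller ones strengthen, it was the joined cos ends. Heat and chill routinely, and omit that band from the total.
3. If one faint band survives both treatments, it may be the pac fragment from headful packaging. This is normal, and you should omit it too.
4. If several persist, suspect a second phage or an induced host prophage, since different genomes run together when uncut. Plaque-purify three times and propagate on a prophage-free host if possible. Two phages can stay together through all three rounds, so repeat the digest afterward. If the bands remain, try separating the phages on different hosts.

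Bands that increase with longer digestion indicate star activity, so shorten it and keep enzyme below 10% of the volume. If the pattern remains unexplained, sequence the DNA, assemble it de novo and look for a second well-covered genome. Two distinct particle types by electron microscopy would also point to a mixture.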